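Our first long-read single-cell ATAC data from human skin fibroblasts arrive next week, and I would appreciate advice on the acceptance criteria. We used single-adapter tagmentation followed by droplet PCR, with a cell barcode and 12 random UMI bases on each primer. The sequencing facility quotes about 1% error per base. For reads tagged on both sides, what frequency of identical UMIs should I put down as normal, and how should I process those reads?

Put down a clear majority, provisionally 80% once sequencing errors are allowed for. The chance formula, 4^(−12), fails because one tag is usually a copy of the other, most likely made when a strand's complementary adapters pair and its untagged end is extended. Treating those reads as faulty would cost around half your usable yield.

When the data arrive, flip one tag to its reverse complement and cross-correct the cell barcodes, quarantining incompatible pairs. Next, plot UMI edit distances, looking for a dominant peak at zero and a lesser one near 7–8. Draw the boundary between them so that UMIs shuffled within a cell seldom qualify. Avoid exact matching, since 0.99^24 is about 0.79 and you would miss a fifth of the true copies.

Use matched UMIs to repair each other, and retain unmatched and one-tag reads without that repair. Identify duplicates from the cell barcode and insertion coordinates.

Evidence for the percentage is limited to one platform, so establish your own baseline. If you see few matches, examine extraction and orientation before rejecting the library.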